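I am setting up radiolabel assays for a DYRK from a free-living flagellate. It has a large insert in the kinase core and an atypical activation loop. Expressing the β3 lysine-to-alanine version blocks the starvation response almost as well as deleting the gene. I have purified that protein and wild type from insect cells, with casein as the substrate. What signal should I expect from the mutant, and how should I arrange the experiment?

Allow for anything from background to half of wild type or more. Divergent DYRKs can tolerate this substitution, although how commonly is unknown. Your phenotype cannot decide it, because half-active mutants can be strongly dominant negative while inactive ones do nothing.

Add activation-loop tyrosine-to-phenylalanine, atypical loop-residue and catalytic-aspartate mutants now. Run replicated reactions with equal enzyme in the linear range, include a mock purification, and quantify one unsaturated exposure. Report 100 × (mutant − mock) / (wild type − mock), and adopt a well-behaved mutant near zero as your negative control.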